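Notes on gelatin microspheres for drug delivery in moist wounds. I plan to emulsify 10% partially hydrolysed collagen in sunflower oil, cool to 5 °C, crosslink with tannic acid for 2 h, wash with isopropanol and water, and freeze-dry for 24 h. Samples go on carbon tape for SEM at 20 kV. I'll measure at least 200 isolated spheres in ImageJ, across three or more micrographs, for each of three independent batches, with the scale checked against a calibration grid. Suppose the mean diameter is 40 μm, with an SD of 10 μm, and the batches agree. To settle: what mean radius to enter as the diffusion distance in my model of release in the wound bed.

Halving 40 μm gives 20 μm, but I need to ask what state that radius describes. SEM measures dried spheres in a vacuum, whereas the drug will diffuse through a hydrogel soaked in exudate. Calibration and agreement between batches cannot reveal that difference.

Could it be small? Freeze-drying from water can preserve some of the swollen framework, and tannic acid restrains swelling. However, isopropanol dehydrates gelatin, drying usually shrinks it, and tannic acid crosslinks are largely non-covalent, so I expect substantial water uptake at wound temperature. As a rough estimate, the diameter could grow 1.3 to 2 times. Since diffusion time scales with radius squared, even 20% swelling changes it by 44%, and my estimate implies about 1.7 to 4 times. Spheres this small should hydrate within minutes, so sustained release would occur mostly from swollen particles.

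I therefore won't enter 20 μm, which is only the dry radius. I'll soak each batch in simulated wound fluid at 32–37 °C, size the spheres by light microscopy until their diameter plateaus, and enter half that wet diameter, preferably as a distribution. Roughly 30 μm, with a range of 25–40 μm, will serve as a placeholder, but the actual value needs that measurement.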